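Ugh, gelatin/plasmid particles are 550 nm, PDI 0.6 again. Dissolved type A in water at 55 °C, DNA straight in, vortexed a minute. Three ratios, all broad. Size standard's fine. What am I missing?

Most likely the gelatin is too hot when the DNA goes in. Above about 40 °C it loses its helical structure, which may be needed for compact packing.

1. Swell the gelatin in cold water for 30 minutes, dissolve at 55 °C for 30 more, and filter at 0.2 µm while warm.
2. Dilute the DNA to around 0.1 mg/mL. Equilibrate both solutions at 37 °C, combine equal volumes and vortex as before. Size a hot mix alongside to confirm.
3. If it's still broad, check the pH, since water leaves gelatin's charge uncontrolled. Compare pH 5, 6 and 7 in low salt.

Run warm gelatin alone on the DLS too. Large material there implicates the stock; otherwise, try adding DNA slowly while stirring, to avoid concentrated pockets. As a last resort, ethanol desolvation with crosslinking usually gives better size control, though crosslinkers can bind the plasmid.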